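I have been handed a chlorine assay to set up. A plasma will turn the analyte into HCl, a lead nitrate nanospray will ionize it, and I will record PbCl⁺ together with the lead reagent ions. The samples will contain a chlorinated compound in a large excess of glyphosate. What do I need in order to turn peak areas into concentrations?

I need to know how much chlorine response survives, and the reagent ions could mislead me. With chloramphenicol near 500 µmol/L glyphosate, their apex dip is about three times the proportional loss in PbCl⁺ area, so compensating by it overshoots. Why they differ is unsettled. Spiking works around that question, without any demonstrated accuracy advantage. I'll add 20 µmol/L chlorine to both sample and solvent and subtract their unspiked areas, so existing chlorine can't mask a loss. If the sample's increase divided by the solvent's is unacceptably far from one, I'll calibrate in matrix and subtract blanks.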